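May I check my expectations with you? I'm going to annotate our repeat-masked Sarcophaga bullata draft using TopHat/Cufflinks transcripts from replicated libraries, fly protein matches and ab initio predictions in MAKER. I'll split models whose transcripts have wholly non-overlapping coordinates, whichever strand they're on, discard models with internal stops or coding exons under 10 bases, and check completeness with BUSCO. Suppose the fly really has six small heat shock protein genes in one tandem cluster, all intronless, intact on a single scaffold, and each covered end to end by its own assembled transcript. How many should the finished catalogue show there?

Let me follow those genes through the pipeline. They are intact on one scaffold, so there are no assembly breaks to fragment them. Each has its own full-length transcript, and small heat shock proteins have a conserved alpha-crystallin domain, so MAKER should have both transcript and protein support for every one.

The step I'd pause over is splitting regardless of strand. Could that cut a real gene in two and inflate the count? It could if a gene were represented by separate, non-overlapping transcript fragments, as happens with long or weakly expressed genes with patchy coverage. Here, though, each gene is spanned end to end by one transcript, so there is no gap within it at which to split. In this cluster the rule actually helps. If a predictor joined neighbouring copies into one model, their separate, non-overlapping transcripts would pull them apart again, even on the same strand.

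Then come the filters. An intact gene has no internal stop, and each of these has a single coding exon of roughly 500 to 700 bases, far above your 10-base cutoff. Ordinary repeat masking should leave these host coding sequences available, and BUSCO only assesses the catalogue without adding or removing models.

So the finished catalogue should show six small heat shock protein genes there, each a separate, complete, single-exon model.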